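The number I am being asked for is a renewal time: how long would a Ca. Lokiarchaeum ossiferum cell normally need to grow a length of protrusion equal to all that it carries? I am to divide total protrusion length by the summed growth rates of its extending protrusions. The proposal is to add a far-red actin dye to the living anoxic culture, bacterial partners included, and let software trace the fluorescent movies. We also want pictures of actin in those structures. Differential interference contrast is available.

The denominator would come from stained cells, and that is what I need to change. With original FastAct, the probe that works in living L. ossiferum, measured protrusion growth runs at very roughly half the unstained rate. My formula is T = L/G, with L the total length and G the summed growth rate. Other things being equal, halving G doubles T.

So I will get both quantities from unstained cells by differential interference contrast, tracing by hand if necessary. I will seal them without oxygen on bare glass, since poly-L-lysine slows their protrusions and their crawling. For each cell, I will add up the length gained by extending protrusions, divide by the observation time to get G, and use the average total length as L.

The pictures need their own chamber, also bare and anoxic. I must order FastAct without the X, because FastAct_X and SiR-actin give almost no staining in these cells. I will add one part stock per thousand of culture and allow at least three hours. Then I will collect frames 20 seconds apart, still without oxygen, using 50 ms of a 640 nm LED at 25%. I will call the fluorescence actin only if the neighbouring bacteria and a dye-free sample both remain dark.

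Could I rescue automatic tracing of fluorescence? I cannot yet say whether the slowing comes from dye, illumination, incubation or variation between samples. I would first split a single culture into FastAct and solvent-only portions, hold them for equal times, and measure growth by phase contrast with and without 640 nm light. Slowing tied to dye would send me to a lower dose, and slowing tied to light to less exposure. If it required both, I would try cutting either. Only a repeat showing agreement with unstained, unexcited cells would make those rates usable.

This job does not require that detour. I will calculate renewal times from the unstained movies and illustrate them with FastAct.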